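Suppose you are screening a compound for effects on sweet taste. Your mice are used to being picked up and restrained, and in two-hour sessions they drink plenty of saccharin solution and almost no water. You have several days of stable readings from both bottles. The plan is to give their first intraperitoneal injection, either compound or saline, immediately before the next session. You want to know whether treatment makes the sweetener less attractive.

Start from what the bottles record. With sweetener intake S and water intake W, preference is P = 100 × S / (S + W). An unfamiliar injection can add extra water, E, while leaving S nearly unchanged, giving P = 100 × S / (S + W + E). For illustration, if S is 1.5 mL and W is 0.05 mL, an extra 0.5 mL lowers P from 97% to 73% without any loss of sweetener drinking.

To isolate the compound, E must approach zero. Handling does not ensure this, and alternate-day injections can leave it intact, so inject vehicle before sessions on consecutive days until dosing, allowing about two weeks.

Because E appears only in water on injected days, judge readiness there. Subtract empty-cage drip and compare with three or four uninjected sessions. Three successive sessions with water and preference back in range is a sensible, unvalidated criterion. Use those as baseline, retain a saline group and analyze both volumes.

The evidence is limited to male mice drinking sucrose, so first check whether saline raises water intake with saccharin.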